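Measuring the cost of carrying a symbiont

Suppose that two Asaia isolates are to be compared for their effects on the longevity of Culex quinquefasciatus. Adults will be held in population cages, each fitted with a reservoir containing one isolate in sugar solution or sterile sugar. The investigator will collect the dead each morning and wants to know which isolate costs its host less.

Such survival records come from insects whose every drink in the treated cages contains bacteria. That matters in female Aedes aegypti fed dense Serratia marcescens: separate water prolongs life, much more for certain strains, and so changes the apparent difference in harm. Whether Asaia in Culex behaves likewise needs testing, and a single reservoir cannot reveal it.

Assign replicate cages of each isolate, and of sterile sugar, to have a water bottle or none. Estimate each isolate's cost against the matching controls, and report it under both arrangements.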